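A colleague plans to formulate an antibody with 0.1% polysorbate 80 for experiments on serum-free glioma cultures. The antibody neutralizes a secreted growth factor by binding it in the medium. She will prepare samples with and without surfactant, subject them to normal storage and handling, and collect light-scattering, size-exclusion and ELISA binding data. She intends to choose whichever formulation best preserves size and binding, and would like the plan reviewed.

Choosing a formulation by size and binding is routine, and its weakness is that neither measurement shows whether anything enters a cell. That matters for siRNA polyplexes made from branched polyethyleneimine or hydrophobic nylon-3. Treating them with 0.1% polysorbate 80 and then apolipoprotein E abolishes their uptake by serum-free glioma cells. They nevertheless show more of the protein on a gel, and the polyethyleneimine particles look almost normal in buffer.

Her antibody, however, does its work in the medium. There is no polyplex, and no cargo has to cross a membrane. Remaining soluble and binding the growth factor are the very properties she needs, so her measurements suit her question. She can proceed as follows.

1. Divide one antibody lot between the two formulations, keeping buffer and protein concentration the same. Reserve some starting material as a reference.
2. Put replicate samples through the storage and handling that the working stock will experience, using identical containers.
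3. Measure light scattering alongside matching buffer blanks. Polysorbate forms micelles, and the blank shows their contribution to the signal.
4. Run size-exclusion chromatography. Record both the monomer fraction and the total protein recovered, since material lost to precipitation or container walls will not appear as an aggregate peak.
5. Run an ELISA dilution series against the growth factor, matching the final surfactant concentration across samples. Compare each curve with the reference.
6. Select the formulation that retains the most monomer and binding activity. Include its antibody-free buffer as the ordinary vehicle control in the later cultures.

An uptake screen would measure something this antibody does not need to do, and the behavior of polyplexes gives her no reason to abandon a useful stabilizer. The plan should go ahead as written, with polysorbate retained if it preserves the antibody better.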